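A difference created quickly can wear away while an experiment keeps running. Yeast geneticists meet this when they switch on a foreign RNA polymerase to test how well silenced DNA is shielded. Protection is strong after two hours but looks feeble under continuous induction, possibly because the enzyme exploits brief openings over generations. Longer treatment can thus give a smaller contrast.

Exercise.

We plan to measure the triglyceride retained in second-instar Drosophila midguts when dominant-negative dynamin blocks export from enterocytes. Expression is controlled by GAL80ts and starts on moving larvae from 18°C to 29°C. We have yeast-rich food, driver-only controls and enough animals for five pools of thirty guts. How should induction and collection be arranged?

Solution. The warm shift corresponds to switching on the polymerase, and the excess lipid to the protection being measured. Lipid keeps entering and leaving the store, so an early excess need not last. A long induction could suggest that export never needed dynamin.

The actual timing has to be learned from the gut. Droplets increase by 3 hours and fill most of the posterior midgut by 6, but are strongly reduced by 24, possibly because uptake fails too.

Rear the larvae almost to harvest stage at 18°C, transfer them to prewarmed food, and dissect about 6 hours later. Shift controls identically, stagger the pools so that each gets equal induction, and confirm retention in siblings with Nile red.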